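When a treatment works, which part of it earns the credit?

In rodent malaria parasites, candidate gene activators are fused to TetR, a DNA-binding protein. A drug that releases the fusion from DNA turns a reporter off, apparently vindicating the candidate. Yet TetR can drive the reporter unassisted, by an unknown route.

Plant stem pieces shaken with a division-blocking drug yield some shoots with doubled chromosomes. Pieces shaken with solvent alone can do so too, possibly because of stress, so counting every such shoot flatters the drug.

In both cases, the ingredient of interest arrives in a package with effects of its own.

**Exercise.**

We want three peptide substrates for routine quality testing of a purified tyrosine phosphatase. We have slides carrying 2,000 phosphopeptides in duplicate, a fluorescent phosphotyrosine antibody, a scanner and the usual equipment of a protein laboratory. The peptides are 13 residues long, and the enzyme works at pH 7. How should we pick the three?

**Solution.** Comparing enzyme with buffer would remove the whole package, so anything it does would count as catalysis. Like TetR or the shaking, the added protein could matter in itself, for instance by covering the antibody's target. We might choose peptides that dim even with a dead batch.

Lost staining does not establish dephosphorylation. An inactive mutant can give more hits than active enzyme, for unresolved reasons. Run buffer, enzyme and an equal concentration of catalytic mutant. Unlike the plant background, shared hits should not simply be subtracted, since cysteine mutants can trap real substrates. Probe the slides with an antibody against the enzyme to reveal retained protein. Then test soluble candidates beside a random non-hit and a known substrate, and choose three that yield dephosphorylated product by HPLC.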